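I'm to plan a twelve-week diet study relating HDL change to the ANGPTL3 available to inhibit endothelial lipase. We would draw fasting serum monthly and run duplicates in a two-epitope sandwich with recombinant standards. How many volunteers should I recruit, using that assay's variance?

That variance belongs to a sum, and my question concerns one ingredient. A sum overstates a minor ingredient and can move without it. In grass pots, a rise in fungal "plant pathogens" can come from one taxon that probably lives on moss.

My bystander is full-length monomer, apparently inactive and the commonest form in serum, although the standards are mostly active trimer. I'd overstate the inhibitor more than twofold, and dieting might shift the proportions, so I could size the study for the wrong variable.

First I'll build a trimer assay, using one N-terminal monoclonal for both capture and detection. Size-fractionated serum should give one early peak, raised by a wild-type spike but barely by monomeric L124A. Then I'll pilot it on repeated fasting samples and calculate recruitment from the trimer variance.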